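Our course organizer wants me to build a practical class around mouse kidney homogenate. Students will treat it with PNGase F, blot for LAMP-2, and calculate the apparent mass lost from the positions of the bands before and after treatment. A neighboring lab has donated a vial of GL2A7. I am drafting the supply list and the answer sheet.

Bands appear only where antibody binds, and stripping N-glycans from mouse LAMP-2 can abolish GL2A7 binding. My students would probably face an empty lane with nothing to measure. The supply list therefore needs an antibody proven on the deglycosylated protein, perhaps one against the cytoplasmic tail of an isoform found in kidney. Since findings with GL2A7 are mixed, I will rehearse with both antibodies on homogenate incubated with and without enzyme. I will put 40-50 kDa on the answer sheet only after seeing that band myself.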